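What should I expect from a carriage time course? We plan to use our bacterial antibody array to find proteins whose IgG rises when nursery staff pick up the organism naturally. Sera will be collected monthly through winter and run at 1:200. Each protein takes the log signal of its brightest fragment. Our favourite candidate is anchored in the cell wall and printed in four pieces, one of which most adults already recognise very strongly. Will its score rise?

Best answer: You are measuring change with the largest of several numbers, one of which starts high. A maximum follows only its leader. If the leader has no room to grow, gains elsewhere stay invisible until something overtakes it.

The piece that adults already recognise is your likely leader. If it sits at a biological plateau or the assay's ceiling, expect a flat score even if carriage boosts antibodies to the other three. You could then drop a responsive candidate. Whether this protein behaves that way has to be checked, since the fragments of many antigens rise together.

Confirming that the same piece always ranks first won't help, because that is just what happens during masking. Instead, correlate each pair of fragments across months within each person, using normalised log signals, and average over pairs and people. Be suspicious if the candidate correlates no better than proteins near background. Plot its pieces separately and look for saturation in the raw intensities. If the brightest stays level while others change, average all four log signals, including the brightest, at every visit. Should that still look nearly flat, also report the dominant piece and the remainder separately.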